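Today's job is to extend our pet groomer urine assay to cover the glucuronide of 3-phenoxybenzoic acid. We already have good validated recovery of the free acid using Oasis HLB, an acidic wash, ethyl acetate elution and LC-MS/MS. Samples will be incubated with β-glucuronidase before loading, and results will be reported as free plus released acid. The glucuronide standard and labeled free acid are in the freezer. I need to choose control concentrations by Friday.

A hasty estimate would treat this as a new polar acid, allow for a tenfold extraction loss and put my controls far too high. Losses like that can occur when an untested acidic or phenolic compound meets HLB with an acid wash and ethyl acetate, and they are a reason to compare sorbents. Here, though, the enzyme acts before loading. The compound I need from the cartridge is the same free acid we have already validated, so I will keep the extraction and use our normal range.

1. I will prepare low, middle and high glucuronide controls at the molar equivalents of our existing controls. The conjugate mass needed is the free acid mass multiplied by the conjugate's molar mass and divided by the free acid's molar mass.
2. I will add the labeled acid before incubation so that it follows all subsequent handling.
3. I will include an enzyme reagent blank and unspiked pooled urine, because hydrolysis may release background analyte from the pool.
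4. I will confirm cleavage by processing equimolar conjugate and free acid spikes together. After background subtraction, percent conversion is 100 × conjugate spike result / free acid spike result. I will choose an incubation time at which conversion has leveled off near completion, and check it in several urines.
5. I will check the matrix factor in dilute and concentrated hydrolyzed urines, dividing the area of labeled acid added after extraction by its area in solvent. Digestion can change the background entering the source.
6. I will run our ordinary accuracy and precision batches, paying most attention to the low control.

If those meet our usual criteria, I can issue the control concentrations and carry on with the cartridges we stock.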